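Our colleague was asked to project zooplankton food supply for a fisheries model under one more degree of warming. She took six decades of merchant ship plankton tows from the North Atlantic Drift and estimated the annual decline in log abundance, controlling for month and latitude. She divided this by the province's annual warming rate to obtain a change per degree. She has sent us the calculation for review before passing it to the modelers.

Dividing the biological trend by the regional warming rate is the natural first move, but it assumes that the towed waters warmed at that rate. In this province, expect their temperature trend to be flat or negative, even with month and latitude controlled. Her denominator could have the wrong sign, and the decline could have occurred in samples that were getting colder.

The projection should wait for the following work.

First, she should take a single gridded temperature product and extract both the whole province in all months and the cell-months actually towed. The latter need the same binning and weighting as her abundance data. Any large unvisited or ice-covered area should be dropped from both the region and the forecast.

Second, she should run an identical regression on each: temperature = month effect + a × centered latitude + b × year + error.

Third, she should compare the year coefficients and their intervals, because the forecast depends on their agreement. Monthly means deserve their own comparison, but neither a steady offset nor a well-matched seasonal cycle tells her whether the trends agree.

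Fourth, if they diverge, she should separate the towed temperatures into a fixed cell-and-month climatology and anomalies, then regress each again. A climatology slope can only reflect sampling, and the anomaly slope estimates warming in place. She should also graph tow longitude over time and repeat the fit on continuously covered cells, whether or not abundance varies with longitude. These are exploratory checks, since shifting routes are a plausible but unconfirmed cause.

Finally, if the gap remains, she should withhold the per-degree figure and report a decline at the towed locations. Substituting the sampled temperature slope would not rescue it. That slope may be near zero, and whatever altered it may also have changed which zooplankton communities were caught.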